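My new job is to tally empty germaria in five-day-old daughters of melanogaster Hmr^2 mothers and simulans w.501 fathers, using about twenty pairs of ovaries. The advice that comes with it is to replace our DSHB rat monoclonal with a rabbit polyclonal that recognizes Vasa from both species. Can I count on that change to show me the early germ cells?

Yes, a polyclonal that recognizes both proteins reveals early hybrid germ cells where the monoclonal shows none. The monoclonal misses everything from the germarium through stage 3, so it would inflate my tally. I should still expect most germaria to be empty, because that loss is real, and what I gain is the occupied minority. I'll fix for 30 minutes in 3.7% formaldehyde and start at 1:500. Once our polyclonal stains germaria from each parental species, I'll set the microscope on hybrid germaria and make my tally with it.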